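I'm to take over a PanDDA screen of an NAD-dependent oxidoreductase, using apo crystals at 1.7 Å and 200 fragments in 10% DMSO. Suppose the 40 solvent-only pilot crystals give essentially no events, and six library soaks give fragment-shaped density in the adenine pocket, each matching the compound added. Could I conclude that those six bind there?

I'd be treating departures from an average as discoveries, which goes wrong whenever ordinary samples throw up departures of their own. Apo enzymes are prone to that. Loops that would grip the cofactor can adopt different positions in different crystals, producing false events in just this region, and co-crystallizing with NAD is the usual cure.

But that explanation needs a background that varies without fragments. The solvent-only crystals would have gone through the same soak and analysis and shown none. With a clean pilot, apo screening is sound.

So yes, I could report six binders in the adenine pocket. I'd keep the crystal form, then model and refine the fragments normally.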